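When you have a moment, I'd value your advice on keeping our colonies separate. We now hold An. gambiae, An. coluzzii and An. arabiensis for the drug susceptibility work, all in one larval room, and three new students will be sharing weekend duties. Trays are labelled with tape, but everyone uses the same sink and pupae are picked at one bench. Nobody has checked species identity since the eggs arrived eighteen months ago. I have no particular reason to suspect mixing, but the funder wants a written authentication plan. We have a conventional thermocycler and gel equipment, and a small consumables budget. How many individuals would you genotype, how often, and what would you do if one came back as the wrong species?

I'd genotype 50 individuals per colony now, then 30 every three months and before each major experiment, sampling across trays and cages. Those numbers give about a 95% chance of detecting contamination at 6% and 10% respectively.

The SINE200 PCR suits your equipment and separates all three species, although the gambiae and arabiensis bands are close. Run a 2 to 3% gel, and resolve doubtful calls with the Scott species PCR. Crude leg extracts keep costs down. Include known controls for each species and a no-template control, and keep the carcasses.

If one comes back wrong, quarantine the colony, pause its experiments and retest a fresh extract. If confirmed, including a hybrid pattern, test about 100 more and check the other colonies. I'd replace it with authenticated stock, because these species interbreed and a single marker misses many backcrosses. If it is irreplaceable, rebuild from genotyped single-female families, accepting that some mixed ancestry may remain. Flag all data since the last clean check.

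Put prevention in the plan too, especially at the pupal bench. Give each colony its own colour of pipettes, cups and covered trays, handle one at a time, and clear the bench and flush the sink with very hot water between them. Have the students sign a weekend checklist and always discard strays.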